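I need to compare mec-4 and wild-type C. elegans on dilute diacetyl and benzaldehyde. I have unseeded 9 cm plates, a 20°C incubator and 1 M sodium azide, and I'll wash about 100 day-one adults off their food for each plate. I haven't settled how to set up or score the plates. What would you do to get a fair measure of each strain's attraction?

You are comparing an impaired strain with a robust one, and the standard one-hour assay is paced for the robust one. Under borrowed timing, a response that is merely behind looks feeble. People meet this in lab-grown retina, where splice-altering morpholinos can take weeks to show their strength and are easily written off after the few days that suit ordinary cultures.

In your case, washed mec-4 worms stay in clumps for some 15 minutes. If odor is already present, wild type gets first use of a gradient that is evaporating and spreading. The cost hasn't been measured, but it probably exaggerates mutant defects and conceals enhancements. You can't undo that head start just by waiting longer, as you would with retina, or by leaving out worms at the origin.

So place each strain at the center of an untreated plate, draw off the liquid, and allow 15 minutes. Confirm dispersal, and lengthen the wait for both strains if a pilot calls for it. Put 1 µL of odorant on one side and 1 µL of solvent on the other. After another 5 minutes, add 1 µL of your azide to both. Incubate for over 2 hours, keeping the duration constant. Count only the paralyzed worms in one microscope field centered on each spot, and use (odor − control)/(odor + control).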